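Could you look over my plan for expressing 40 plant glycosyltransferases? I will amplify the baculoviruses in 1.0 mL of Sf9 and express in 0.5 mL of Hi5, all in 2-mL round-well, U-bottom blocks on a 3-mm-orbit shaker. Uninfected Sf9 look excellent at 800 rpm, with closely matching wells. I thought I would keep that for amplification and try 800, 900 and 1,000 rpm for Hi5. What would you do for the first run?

Use 1,200 rpm from growth and transfection through amplification and expression. Your whole proposed range may be too slow to keep Hi5 suspended, and your Sf9 face the same problem once infected. A 25% gain in diameter makes them sink about 1.6 times faster, so those excellent uninfected wells cannot justify amplifying at 800 rpm. You could end up with uneven virus stocks before expression even starts.

The recommendation comes from one laboratory, and neither the penalty for going slower nor the upper limit is established. Check it by changing your series to 1,000, 1,200 and 1,400 rpm, using Hi5 at 0.5 mL and visibly swollen Sf9 at 1.0 mL. Immediately after stopping, look for a deposit and take a count from the upper liquid. Resuspend and recount, since a rise reveals settled cells. Keep a speed that gives no deposit, good viability and a dry seal.

Incubate under breathable seals at 27 °C and about 70% humidity for no more than about four days, and compare titers and yields with flask controls.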